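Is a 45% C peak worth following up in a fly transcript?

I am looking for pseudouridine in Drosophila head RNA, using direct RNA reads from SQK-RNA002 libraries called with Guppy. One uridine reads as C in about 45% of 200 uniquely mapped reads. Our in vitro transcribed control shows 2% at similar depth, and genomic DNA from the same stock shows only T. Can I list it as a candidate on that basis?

The first thing most people would do is compare the C fraction with an unmodified control, and here that is right. Mismatch becomes a poor criterion on RNA004, where real pseudouridines often barely miscall and background-corrected Dorado occupancy is used instead. You have RNA002 reads, so that concern does not apply.

Subtract the control fraction from the native fraction, which gives an excess of 43 percentage points. Test the underlying counts with Fisher's exact test, correcting for multiple comparisons if you found the position in a screen. Your DNA result addresses the possibility of a variant, and unique mapping makes misplaced reads less likely. Inspect the alignment for low-complexity sequence or other suspected modifications nearby, and see whether the peak returns in a second preparation.

Then list it as a candidate, without claiming that 43% of molecules are modified. The strength of the miscall depends on the surrounding bases, and different groups have had mixed success with it. Check this position by chemical mapping or with matched modified and unmodified oligonucleotides.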